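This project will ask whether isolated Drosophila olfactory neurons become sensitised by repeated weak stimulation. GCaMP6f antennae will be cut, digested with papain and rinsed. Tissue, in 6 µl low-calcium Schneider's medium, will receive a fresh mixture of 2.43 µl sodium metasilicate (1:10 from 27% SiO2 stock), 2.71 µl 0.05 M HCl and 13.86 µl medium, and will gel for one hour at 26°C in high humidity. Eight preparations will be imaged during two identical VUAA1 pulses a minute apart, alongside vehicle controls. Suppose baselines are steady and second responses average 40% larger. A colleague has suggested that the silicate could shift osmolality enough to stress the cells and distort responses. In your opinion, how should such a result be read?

Your colleague's concern can be sized from the recipe. The silicate and acid replace about a fifth of the medium in 25 µl, removing roughly 70 mOsm/kg. Assuming a typical stock, they return roughly 50 to 70 as sodium, chloride and soluble silica, since most silica polymerises. The net shift is modest, and humidity limits evaporation. To explain your result, osmotic stress would have to change responsiveness by 40% within one minute, after an hour of equilibration and without disturbing the baseline. That is implausible.

The acid neutralises only part of the silicate's alkali, leaving the medium to buffer the rest, so the gel may be alkaline and its pH is worth measuring. This could affect cell health and absolute response size, but both pulses act on the same cells at essentially the same pH.

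What might not cancel is VUAA1 left from the first pulse, which vehicle controls cannot reveal. On a steep dose-response curve, a residue of roughly a fifth of the dose could matter. That is conceivable for deeply buried or poorly washed cells, but such slow exchange should also produce prolonged responses and incomplete recovery. A prompt return to a steady baseline argues against it, although it cannot strictly exclude a subthreshold residue.

I would read the 40% increase as sensitisation of the Orco-mediated calcium response by repeated weak stimulation, rather than an osmotic artefact. It shows that the isolated tissue retains this capacity, without identifying whether the gain arises at the receptor or in downstream calcium handling.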